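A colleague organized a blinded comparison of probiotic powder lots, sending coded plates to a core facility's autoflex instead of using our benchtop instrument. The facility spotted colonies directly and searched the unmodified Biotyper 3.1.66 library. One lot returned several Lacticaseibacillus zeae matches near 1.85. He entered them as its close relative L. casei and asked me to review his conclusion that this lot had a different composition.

The difference may vanish, because those colonies are most likely L. rhamnosus. The facility still used direct spots and the library in which probiotic L. rhamnosus can appear as L. zeae at 1.7–2.0, despite its many reference spectra. First run an L. rhamnosus PCR that excludes L. zeae and L. casei. Include both, plus L. paracasei, as negative controls, alongside known L. rhamnosus. The pattern is not established across laboratories, so confirm positives with an independent assay before renaming isolates or comparing lots.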